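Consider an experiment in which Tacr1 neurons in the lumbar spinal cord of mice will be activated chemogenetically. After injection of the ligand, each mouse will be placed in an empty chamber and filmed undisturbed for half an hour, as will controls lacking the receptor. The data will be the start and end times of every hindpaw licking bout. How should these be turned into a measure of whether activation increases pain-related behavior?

Begin with what produces the data. A mouse divides its responding among licking, shaking and other acts, and the observer samples just one of them. Licking gives the right direction so long as it moves with the rest of the response.

That condition fails when a hindpaw is clipped during activation of superior lateral parabrachial Tacr1 neurons. Bouts then fall while shaking rises, so one must also time shaking and follow licking after the clip is removed.

Here the neurons are spinal and no stimulus is applied. Activating them raises licking and shaking together, so the condition holds and licking alone is a valid indicator.

The calculation follows directly. Each bout lasts its end time minus its start time, so each mouse's total is L = Σ(end − start) over the half hour. Since observation times are equal, the effect is the mean L of activated mice minus the mean L of controls. Mark the bouts blind, treat each mouse as one observation, and report a reliably positive difference as an increase in pain-related behavior.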